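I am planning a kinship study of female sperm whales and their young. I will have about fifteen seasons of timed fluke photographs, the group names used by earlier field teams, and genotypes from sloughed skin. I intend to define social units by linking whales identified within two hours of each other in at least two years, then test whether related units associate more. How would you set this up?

Treat those units as provisional. Your rule never counts time apart, so it can unite whales often seen separately and hide a merger or subdivision, as it does in one Eastern Caribbean population. Keep the earlier names. For each year, compare same-day identification rates within and between the named groups, excluding mother–calf pairs. Date any steady merger, and label subsets wherever a gap persists. Whether such subsets truly separate or are just spread out and partly photographed is unsettled. If you keep merging units distinct, repeat your test without that pair, since it can supply most of a weak trend.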